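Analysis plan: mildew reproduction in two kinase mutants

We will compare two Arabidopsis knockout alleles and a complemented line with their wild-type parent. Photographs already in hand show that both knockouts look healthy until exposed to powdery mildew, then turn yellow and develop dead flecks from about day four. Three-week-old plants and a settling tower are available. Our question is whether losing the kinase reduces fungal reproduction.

The primary outcome will be conidiophores per mm² of leaf, seven days after inoculation at about 100 conidia/mm². For each plant, we will divide the count from random stained fields, including necrotic and empty ones, by their total area.

Day-five counts per colony at 1 conidium/mm² will serve as a comparison. Alone, they could miss resistance, because sparse inoculation can postpone necrosis until after scoring. We will accept a negative result only if lesions appeared well before harvest. Since density's separate contribution is uncertain, we will also compare genotypes per area at both doses on both days.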